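An immunologist used to blood would assume that helper T cells bearing both CD25 and CD127 are conventional ones. In breast tumours, I've just read, they can resemble regulatory cells, possibly because they are converting. Keeping the blood rule then exaggerates how many clones the two lineages share. What I take away is that a definition can admit new members when it leaves the place where it was worked out.

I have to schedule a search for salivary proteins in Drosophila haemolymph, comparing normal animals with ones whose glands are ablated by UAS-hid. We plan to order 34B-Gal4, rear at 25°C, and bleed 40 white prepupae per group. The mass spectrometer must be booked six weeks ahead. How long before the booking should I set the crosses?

My timetable rests on "gland driver" being a definition that holds through the whole of development. That is my blood rule, and hid will enforce it on every cell that qualifies. The immunologist can at least reclassify cells afterwards, but I'd have nothing to bleed. Like AB1, C147 and T155, 34B gives no surviving larvae with hid, probably owing to activity in vital organs. No starting date fixes that.

I'll order GawB-derived hsp70-Gal4 instead and leave it unshocked, since it runs constitutively in larval glands. The animals will stay at 25°C, always below 30°C, on fresh yeast paste kept moist. Neither their survival rate nor any delay is established, so a pilot must confirm gland loss and give me both the days to pupariation and the fraction p that get there. Then I'll book, count back by the measured time, and start at least 40/p hatchlings, using p's lower confidence limit.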